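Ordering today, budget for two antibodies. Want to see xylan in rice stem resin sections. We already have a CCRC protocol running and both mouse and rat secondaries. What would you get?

I'd get these two, both used with your anti-rat secondary:

1. LM11 is the best general choice, as it binds both unsubstituted xylan and arabinoxylan.
2. LM28 recognises glucuronosyl-substituted xylan, so it complements LM11 for the glucuronoarabinoxylan in rice.

Swap LM28 for LM10 if you mainly care about low-substituted xylan in secondary walls. If you want double labeling, pair LM11 with a mouse xylan antibody such as CCRC-M138, using cross-adsorbed secondaries, and check first that both work in one buffer.

Start at 1:10 for 1 to 2 hours, with 3% milk. If your CCRC buffer has 500 mM NaCl, use a 100 mM version or ordinary PBS for the LM slides, including the washes and secondary, as high salt can make their labeling faint or variable. Include a no-primary control, because rice walls autofluoresce. If labeling is weak, try 0.1 M KOH for 15 to 30 minutes and rinse well before blocking, since ester groups can mask xylan.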